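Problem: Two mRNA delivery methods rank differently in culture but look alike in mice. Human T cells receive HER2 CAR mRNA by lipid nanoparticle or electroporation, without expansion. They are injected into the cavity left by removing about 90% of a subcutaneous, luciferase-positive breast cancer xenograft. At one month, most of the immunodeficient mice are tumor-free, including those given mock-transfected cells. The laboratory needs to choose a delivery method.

Likely cause: The endpoint is saturated. Unexpanded human T cells placed beside a small remnant can eliminate about 80–100% of tumors, however weakly they kill in culture. Alloreactivity and very high local effector-to-target ratios are possible explanations. Adding animals is impractical, since distinguishing 95% remission from 85% takes about 140 per arm.

Remedy: Rank the products by tumor burden during days 2–8, while the CAR is expressed and before control regression is expected.

1. Take a postoperative baseline image, and enroll mice using a preset residual-signal cutoff.
2. Repeat imaging every two days through day 8.
3. Compare each product's change in log bioluminescence with that of its same-donor mock control. Include saline and irrelevant-CAR arms, and require early separation from both T cell controls.
4. Consider expanding the cells for about five days, which can lessen background remission and graft-versus-host disease.

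Keep late remission as a secondary outcome. Support for this window is thin and comes from glioblastoma given two doses of expanded cells. Pilot each donor and delivery method, then fix the window before repeating the experiment.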